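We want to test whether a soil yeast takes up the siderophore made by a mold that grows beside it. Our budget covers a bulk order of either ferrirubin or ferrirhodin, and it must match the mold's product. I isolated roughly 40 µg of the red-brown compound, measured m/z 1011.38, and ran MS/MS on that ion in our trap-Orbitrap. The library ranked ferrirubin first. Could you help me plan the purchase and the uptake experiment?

Hold the order until you have fragmented your compound without its iron. Ferrirubin and ferrirhodin differ only in having trans or cis anhydromevalonyl groups, and their ferric spectra are too alike for a library ranking to choose between them. A transporter may discriminate, however, so the wrong purchase could undermine the whole experiment.

First, try iron removal on a small aliquot, since the conditions were developed for much larger samples. Add excess 8-hydroxyquinoline to the aqueous solution and keep it at 60 °C for half an hour. After five chloroform extractions, recover the ligand from the water by C18 desalting.

Next, spray it in positive mode and verify that the signal has moved down 52.91 Da to m/z 958.47. Isolate that protonated species, avoiding metal adducts, and apply about 35% normalized collision energy in the trap. Make sure the pattern survives changes in energy.

Then let the fragments choose the product. Buy ferrirubin if one of the major peaks is 828.399, formed when internal hydroxyornithine (130.074 Da) leaves and all three acyl groups stay. Expect plenty of other ions, including 716.35 and the weaker 759.39 and 629.31. Buy ferrirhodin if successive acyl losses of 112.052 Da dominate an otherwise bare spectrum, at 846.42, 734.37 and 622.32.

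Before committing, inspect 828 at a resolving power close to 100,000. The cis ligand makes a little 828.410 by losing acyl and water (130.063 Da). Work from the distance to the precursor, which is less sensitive to calibration error. This distinction has been established for very few compounds and is untested for mixed cis/trans molecules, so get small reference samples of both if the answer is unclear.

Finally, record the geometry as based on MS/MS and measure uptake of the matching ferric complex over time. Include cell-free blanks and cells kept on ice to account for background and surface binding.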